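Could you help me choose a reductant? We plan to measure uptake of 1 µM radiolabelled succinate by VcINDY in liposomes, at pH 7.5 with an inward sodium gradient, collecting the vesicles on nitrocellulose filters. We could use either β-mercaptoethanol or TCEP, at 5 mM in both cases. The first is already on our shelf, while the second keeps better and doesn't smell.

Before weighing convenience, compare the concentrations. Either additive would outnumber your substrate by thousands to one, and at such odds a minor chemical property can change the process you mean to support. Physiologists who use sorbitol simply to adjust osmolarity find that it slows the contractions of lymph vessels by itself, possibly because the tissue metabolises it. Mannitol does the same job with much less disturbance.

So ask what else each reductant could do. VcINDY appears to recognise a suitably spaced pair of carboxylates. β-Mercaptoethanol has none, but TCEP has three, and could probably offer two while leaving its remaining bulk in the solvent. With TCEP you would get little more than filter background, and might discard a good preparation.

Choose β-mercaptoethanol. At 5 mM it leaves VcINDY uptake intact, whereas 5 mM TCEP abolishes it. Exactly how TCEP acts is unsettled, but its size is no protection. If you need its longer life, use no more than 0.5 mM, counting any carried over with the protein, and check the finished buffer's pH, since the hydrochloride is acidic. In your first run, include reductant-free and protein-free samples at matched pH, sodium and potassium, and confirm that your choice does not lower the initial rate (β-mercaptoethanol may raise it).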